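**Collateral losses**

DotL, a core component of Legionella's secretion machinery, is degraded in stationary phase if the adaptor IcmS has been deleted. Export then falls even for proteins that never needed the adaptor, making them appear dependent on it.

Similarly, replacing domains of the fly receptor Robo3 in an attempt to prevent cleavage removes its grip on a partner that boosts surface levels. Poor signalling might then be credited to blocked cleavage. Both interventions reach beyond their targets.

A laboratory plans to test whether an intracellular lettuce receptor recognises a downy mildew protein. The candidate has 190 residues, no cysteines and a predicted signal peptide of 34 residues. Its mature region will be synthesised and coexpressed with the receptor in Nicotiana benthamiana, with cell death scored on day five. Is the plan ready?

This design also presumes a selective change, although functions that share structure tend to fail together. Secretion is the target, while stability or recognition could be the bystander, like DotL or Robo3's partner. A recognised protein would then be scored as unrecognised.

The plan needs widening. With rust effectors, an unusually long predicted deletion can destroy recognition that shorter deletions or the full-length protein preserve, though full length sometimes fails instead. To learn whether this candidate behaves similarly, synthesise its complete coding sequence and derive proteins starting at residues 1, 21, 26, 31 and 35. Compare all five in one vector, with and without the receptor, before rejecting it.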